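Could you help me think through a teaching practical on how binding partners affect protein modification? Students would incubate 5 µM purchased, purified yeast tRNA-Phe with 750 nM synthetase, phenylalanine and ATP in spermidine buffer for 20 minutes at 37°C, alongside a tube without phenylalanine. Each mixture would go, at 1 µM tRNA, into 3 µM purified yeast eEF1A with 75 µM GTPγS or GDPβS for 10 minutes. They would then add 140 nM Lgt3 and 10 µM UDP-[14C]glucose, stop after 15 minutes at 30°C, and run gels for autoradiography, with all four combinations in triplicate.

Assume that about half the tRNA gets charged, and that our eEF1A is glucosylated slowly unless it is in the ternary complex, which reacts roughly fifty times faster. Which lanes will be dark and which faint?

The comparison depends on whether anything besides charging differs between tubes. A stimulatory contaminant in the tRNA, synthetase or buffer would enter all four combinations equally. To mimic your effect, it would have to require both phenylalanine and GTPγS, which is unlikely. Carried-over synthetase and ATP can continue charging, but appreciably only where phenylalanine was supplied, so they preserve the comparison.

The contrast will be smaller than fiftyfold, because only some eEF1A can form the complex. About 0.5 µM charged tRNA can occupy a sixth of your 3 µM protein, giving an initial rate roughly (0.5 × 50 + 2.5)/3, or nine times background. Incomplete binding or consumption of the complex during the 15 minutes would narrow that gap, but with a slow basal reaction it should remain obvious. The 10 µM UDP-glucose exceeds all the available eEF1A.

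Expect a dark band near 50 kDa in the three lanes with phenylalanine plus GTPγS. The other nine lanes, containing phenylalanine with GDPβS or either nucleotide without phenylalanine, should be faint. The difference should be severalfold, up to roughly ninefold, showing students that both charged tRNA and the GTP-bound state are needed.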